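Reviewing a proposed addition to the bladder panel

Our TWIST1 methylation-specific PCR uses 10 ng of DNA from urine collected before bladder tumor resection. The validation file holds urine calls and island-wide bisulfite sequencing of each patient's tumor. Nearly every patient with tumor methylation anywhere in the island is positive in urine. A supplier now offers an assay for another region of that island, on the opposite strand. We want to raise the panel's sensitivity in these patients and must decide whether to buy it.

Stay with the existing TWIST1 assay. Two assays on one island can find substantially different patients when scarce urinary templates cause each to miss methylated tumors. The matched tissue shows that ours already finds nearly all such tumors, leaving almost nothing for another assay to recover.

1. Record the agreement between urine and tissue in the purchasing decision. The fraction of tumors methylated at this island sets the ceiling on its true detections, and we are already close to it.

2. Estimate the pair's sensitivity as roughly the current value. A calculation based on independence would wrongly promise detections among patients whose tumors lack the methylation.

3. Leave the calling rule and panel threshold as validated. Accepting a positive from an extra assay could lower specificity while adding few cancers.

4. Spend the development effort on other loci, because the patients we miss need a marker that their tumors carry.

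5. Review this decision if the test moves to lower DNA input or surveillance for small recurrences, where fewer tumor molecules may reach the reaction.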